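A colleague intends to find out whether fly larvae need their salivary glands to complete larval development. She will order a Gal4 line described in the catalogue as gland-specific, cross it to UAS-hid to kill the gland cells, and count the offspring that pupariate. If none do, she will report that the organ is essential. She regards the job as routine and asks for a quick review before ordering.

An empty vial would not support that report. AB1-, C147-, T155- and 34B-Gal4 are all described as gland drivers, and all give no surviving larvae with UAS-hid, presumably through expression in other, vital tissues. In contrast, the third-chromosome, GawB-derived hsp70-Gal4, given no heat shock, yields larvae that have no detectable glands and can pupariate.

She should order that exact line alongside her own choice and make four crosses: each driver to UAS-GFP.nls alone, and each to UAS-hid plus the reporter. About 50 hatchlings per cross, reared on fresh yeast paste at 25°C, make a suitable pilot. She should look at a few siblings in every instar and count the puparia.

The reporter-only crosses show whether green nuclei appear outside the glands, evidence that hid could destroy. The hid crosses show whether the glands disappear and the animals live. A usable driver must pass on all three counts.

I recommend approving the order with these additions. If her line leaves no survivors, she should set it aside and continue with unheated hsp70-Gal4.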